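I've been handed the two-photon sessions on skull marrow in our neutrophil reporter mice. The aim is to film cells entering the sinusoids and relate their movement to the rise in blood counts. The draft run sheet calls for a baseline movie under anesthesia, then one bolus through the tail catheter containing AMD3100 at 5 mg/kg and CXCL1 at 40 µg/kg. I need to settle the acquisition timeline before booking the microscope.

One bolus would give me a tidy starting frame, but those doses together can kill a mouse quickly, even a wild type. Using a catheter doesn't remove that risk. I'll give AMD3100, film for 20 minutes, and only then give CXCL1, since that order and gap have been tolerated.

I need separate syringes and a saline flush straight after AMD3100, or drug left in the line will go in with the chemokine. CXCL1 will mark time zero, and controls will get vehicle at matching times.

The lethality evidence is scant, and not every lab sees the same thing. I also can't assume tolerance under anesthesia. I'll check the staggered schedule in a few animals, agree on humane endpoints beforehand, and monitor breathing continuously after CXCL1. Any deterioration means stopping to rethink dose, route and interval.

I'll take small bleeds before dosing and at one, two and three hours. I expect roughly additive mobilization, around 10- to 14-fold and at most about double either agent alone. Each booking needs the extra 20 minutes.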